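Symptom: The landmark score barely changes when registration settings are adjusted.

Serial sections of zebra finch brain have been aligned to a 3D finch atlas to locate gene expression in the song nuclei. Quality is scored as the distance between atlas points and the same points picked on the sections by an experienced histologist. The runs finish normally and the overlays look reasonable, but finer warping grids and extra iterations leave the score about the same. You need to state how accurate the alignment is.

Likely cause: The score may be dominated by point picking. Human error can be severalfold larger than alignment error, hiding any improvement. A second round of picking will miss habitual mistakes, such as always locating a nucleus too far forward.

Action: Pause the tuning and give both histologist and software a series with a known solution.

1. Have the histologist set roughly 20 widely distributed atlas landmarks.
2. Cut virtual sections from the finch atlas at your spacing and typical oblique angle. Remove partial end sections.
3. Apply random rotations and shifts, starting with limits of 2.5° and 10 pixels and adapting them to your slides. Add nonrigid deformations from real runs and modify the contrast. Store all transforms to obtain the true section-to-atlas map G.
4. Register the series as usual, with angle and plane searches enabled, to obtain T.
5. Have him mark the unregistered series and several real brains. Withhold transforms and results, and leave section selection to him.
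6. For each landmark a, find its true location s on the nearest virtual section. If G(s) is more than half a section spacing from a, repair the simulation.
7. Using his mark h, compute picking error |G(h) − a|, software error |T(s) − G(s)| and combined error |T(h) − a| in 3D. Multiply by voxel size.
8. Present these distributions separately, alongside each bird's real score, identified as combined error.

Interpretation: When real scores are close to picking error, the test has probably run out of resolution, and further tuning is unlikely to show up in it. When they are far higher, search the overlays for failed alignment or ambiguous structures. Do not subtract picking error from real scores, as the result is noisy and mixes different conditions.

Limits: Virtual sections give a best case for the software, because they match the atlas, have no tears and carry warps it can model. Evidence on the size of the human share is thin, so rely on your own values from step 7.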